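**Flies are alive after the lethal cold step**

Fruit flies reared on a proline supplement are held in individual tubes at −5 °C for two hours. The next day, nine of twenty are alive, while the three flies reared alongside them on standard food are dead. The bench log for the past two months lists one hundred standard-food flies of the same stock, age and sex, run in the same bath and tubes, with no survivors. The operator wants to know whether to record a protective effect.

**Possible cause.** Survivors can be wrongly credited to a diet when the exposure is less deadly than believed. Suspect this when the lethal setting comes from another laboratory or was established on a handful of animals. Three dead controls would then be weak reassurance, and you would need a control group sized to allow for survivors.

**Check.** Count the recent untreated flies exposed in your own apparatus. Here there are one hundred, all dead, so that cause does not apply. Their survival has a one-sided 95% upper bound of 1 − 0.05^(1/100), or about 3%. Today's controls agree with the log.

**Action.** Score the assay as usual, taking 3% as a cautious baseline. At that rate, you would expect fewer than one survivor in twenty, and three or more would appear only about 2% of the time. Nine is far beyond that. Record improved survival, giving today's counts and the logged total. Continue including a few controls in each run to watch for drift. Any claim that the survivors are unharmed needs its own injury measure, chosen beforehand.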